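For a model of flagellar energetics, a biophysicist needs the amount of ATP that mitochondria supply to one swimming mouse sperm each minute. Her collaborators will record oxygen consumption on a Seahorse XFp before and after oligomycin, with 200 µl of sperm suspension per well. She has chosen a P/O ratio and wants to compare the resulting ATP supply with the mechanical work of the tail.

The oxygen signal comes from a temporary 2 µl chamber containing just 1% of evenly dispersed sperm. Load about 8 × 10⁶ per well, unattached, and confirm that mixing restores oxygen between readings, as it should even at this density.

A post-run count of the mixed well gives c sperm per µl, so 2c cells produced the oligomycin-sensitive rate, ΔOCR. Each O₂ supplies two oxygen atoms, giving:

ATP per sperm per minute = ΔOCR × 2 × (P/O) / (c × 2 µl).

Counting the entire well would understate mitochondrial supply about 100-fold.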